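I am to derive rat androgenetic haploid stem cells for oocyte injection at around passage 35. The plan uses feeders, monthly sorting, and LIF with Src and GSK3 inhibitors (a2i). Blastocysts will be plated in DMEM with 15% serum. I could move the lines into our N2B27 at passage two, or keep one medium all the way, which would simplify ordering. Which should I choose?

The second option lets a medium chosen for the first few days govern the next few months. What helps cells get established needn't preserve everything they carry. A mark that has to be copied at every division can slip away gradually, with nothing to show for it at the start.

Here the marks are the sperm's imprints at the H19 and IG differentially methylated regions. Mouse lines kept in a2i with serum look good early, then lose methylation at both and yield fewer pups. Serum is probably responsible, though that hasn't been separated from the other medium ingredients. If rat cells behave similarly, I would reach passage 35 with poor donors and might blame the injections. For rat, that is only a suspicion.

I'll take the first option, following the mouse schedule: inhibitors and LIF stay from plating onward, and serum leaves early. My starting doses will be 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF. I'll keep serum for the outgrowth, since mouse outgrowths started without it fail to passage, then change permanently to serum-free N2B27 at passage two. Bisulfite sequencing of both regions, early and again before injection, should show whether the schedule carries over to rat.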